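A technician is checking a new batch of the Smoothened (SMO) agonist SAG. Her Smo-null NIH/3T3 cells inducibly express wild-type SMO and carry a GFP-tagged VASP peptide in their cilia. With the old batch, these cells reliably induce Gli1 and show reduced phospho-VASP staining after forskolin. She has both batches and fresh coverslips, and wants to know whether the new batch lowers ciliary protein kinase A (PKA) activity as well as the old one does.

**Question 1. Can she read a low signal in the ordinary way?**

Yes. Trouble arises when one readout is used to predict the other for a SMO mutant. W622A/R632A/R633A cannot induce Gli1, yet it still lowers ciliary phospho-VASP. The mutation that does weaken suppression is A635S, designed to turn SMO's PKA pseudosubstrate into a substrate. Mutants therefore need separate predictions and measurements for the two readouts.

Her cells express wild-type SMO, both responses are established in them, and her question concerns ciliary PKA itself. A routine batch comparison will answer it without a mutant panel.

**Question 2. How should she run the comparison?**

She treats induced, ciliated cells for 24 hours with vehicle or 100 nM of either batch. She then adds 100 nM forskolin for 15 minutes, fixes the cells and stains them. She adjusts the forskolin dose if needed to give an intermediate response, since saturation could conceal a difference, and confirms that the PKA inhibitor H89 blocks that response.

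In sum projections, she outlines cilia on GFP and dilates each mask by about ten pixels to make a surrounding ring. For each cilium she calculates:

Ratio = (ciliary mean phospho-VASP − ring mean phospho-VASP) / (ciliary mean GFP − ring mean GFP).

She averages the ratios within each biological replicate and compares those means.

**Question 3. What may she conclude if both batches lower the ratio equally?**

She may conclude that the new batch suppresses ciliary PKA about as well as the old one at this dose, within the precision of her replicates. The stain says nothing about PKA elsewhere in the cell. Evidence for the assay rests on tagged, induced SMO in fibroblasts, and results elsewhere are mixed, so she should verify that the old batch separates clearly from vehicle in this run.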